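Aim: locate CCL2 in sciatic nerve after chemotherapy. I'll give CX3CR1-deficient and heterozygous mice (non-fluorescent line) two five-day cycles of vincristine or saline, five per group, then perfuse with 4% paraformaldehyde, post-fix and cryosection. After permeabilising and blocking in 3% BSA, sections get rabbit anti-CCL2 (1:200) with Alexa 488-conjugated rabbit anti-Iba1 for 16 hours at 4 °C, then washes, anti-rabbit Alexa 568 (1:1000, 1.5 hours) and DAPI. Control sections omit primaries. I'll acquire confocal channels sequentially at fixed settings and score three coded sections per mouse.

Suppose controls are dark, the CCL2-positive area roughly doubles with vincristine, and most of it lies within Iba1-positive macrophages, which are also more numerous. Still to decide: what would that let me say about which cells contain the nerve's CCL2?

Picture an Iba1 molecule in one of your macrophages. It is fixed in place, exposed by permeabilisation, and over 16 hours becomes bound by rabbit IgG carrying Alexa 488. Meanwhile, any retained CCL2 is also being bound by rabbit IgG. Both antibodies stay through the washes. Then the anti-rabbit Alexa 568 arrives and has 90 minutes to bind whatever rabbit IgG it meets. A few Alexa 488 molecules don't hide the Iba1 antibody from it, so by imaging time that Iba1 molecule is both green and red, whether or not the cell contains CCL2.

This could readily produce your whole result. Iba1 is abundant, whereas CCL2 is generally scarce and leaves the cell soon after it is made. More macrophages after vincristine would mean more red area, mostly within Iba1-positive cells. Your controls stay dark because omitting both primaries removes the unintended target too, and sequential acquisition can't help because the red dye really is there.

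The secondary might also meet macrophage Fc receptors, which BSA doesn't specifically block, but appreciable binding of that kind would have shown in your controls.

You therefore couldn't say which cells contain the CCL2, or even that CCL2 has doubled. The likeliest reading is that much of the red signal reports Iba1. Stain a section with conjugated anti-Iba1 and the secondary, omitting only anti-CCL2, and I expect you will see red macrophages. Then repeat on spare sections with goat anti-Iba1 and cross-adsorbed donkey secondaries. Alternatively, finish the CCL2 primary and secondary steps first, block free secondary binding sites with normal rabbit serum, and add conjugated anti-Iba1 last. Keep the control lacking anti-CCL2, and use sections stained for CCL2 alone to check the increase.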